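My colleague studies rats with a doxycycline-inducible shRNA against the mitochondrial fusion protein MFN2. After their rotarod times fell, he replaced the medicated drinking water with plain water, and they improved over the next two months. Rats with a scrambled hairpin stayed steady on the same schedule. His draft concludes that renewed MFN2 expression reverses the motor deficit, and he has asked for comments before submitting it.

The data support a narrower conclusion, which is that the induced syndrome can reverse. Doxycycline hampers protein synthesis inside mitochondria, and rats already lacking MFN2 may have little reserve to cope with it. They could improve simply because the drug is gone. The scrambled controls have their reserve intact, so neither their steady scores nor a genotype × withdrawal test excludes this.

To make the claim about MFN2, he needs to restore it in rats that keep receiving doxycycline.

He should introduce silent changes that make the cDNA resistant to the hairpin and choose an AAV that reaches the affected neurons. A dose pilot should identify near-normal expression there without heavy cardiac overexpression. Impaired rats are then matched on rotarod time and randomly given the restoring vector or empty vector, with doxycycline exposure unchanged. The paper's conclusion should rest on the difference between these two groups.

Plain water becomes a comparison arm. He also needs medicated rats without knockdown, transgenic rats never induced, and some healthy vector recipients to expose toxicity. I would record weight and rotarod for about twelve weeks. Tissue collected at baseline, during early recovery and at the finish should provide MFN2 levels in nervous tissue, heart and muscle, plus neuron counts and a downstream readout such as mitochondrial shape.

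A benefit from the vector would support his claim. Benefit from plain water alone, especially while MFN2 is still low, would point toward the drug. However, the vector could also fail through poor delivery, excessive expression or neurons already lost, and he must examine each.

Reports of this sensitivity are sparse and inconsistent across laboratories, and it may not apply to these rats. He can find out by giving doxycycline to rats whose MFN2 was lowered by other means.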